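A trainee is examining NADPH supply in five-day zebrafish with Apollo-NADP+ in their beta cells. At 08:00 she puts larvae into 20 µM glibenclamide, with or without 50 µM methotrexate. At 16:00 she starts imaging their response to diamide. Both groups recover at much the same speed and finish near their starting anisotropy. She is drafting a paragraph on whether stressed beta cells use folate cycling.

These curves arise because diamide raises free NADP+, lowering anisotropy, and reduction during washout brings it back. NADP+ synthesis also influences the signal.

Question 1. Can she rule out folate cycling?

No. Stress apparently creates additional NADP+ that folate cycling helps reduce. Eight hours of methotrexate may inhibit NAD kinase as well, removing both the additional load and the pathway serving it. This explanation is inferred and needs direct NADP pool measurements.

Question 2. How should she reschedule?

For a larva imaged at 16:00, glibenclamide still starts at 08:00, but methotrexate starts at 15:00. Later larvae are offset accordingly. She retains vehicle and continuous treatment groups and adds unstressed fish. Starting both drugs at 15:00 could miss the adaptation altogether.

Question 3. What would reveal a contribution?

She should subtract pre-diamide anisotropy from its value after ten minutes of washout. Late methotrexate should push this below zero and below vehicle. The time to half of each fish's own recovery should remain similar, so speed alone would mislead her.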